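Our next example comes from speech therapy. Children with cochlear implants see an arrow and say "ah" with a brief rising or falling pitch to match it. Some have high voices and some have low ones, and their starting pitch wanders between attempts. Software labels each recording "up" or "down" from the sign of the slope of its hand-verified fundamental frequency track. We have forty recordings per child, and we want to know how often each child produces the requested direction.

Each label arises from a line fitted to measured frequencies. Shift the whole track higher, and its slope keeps the same sign. Now, when a person labels a lone glide, overall height leaks into the answer, so that even a steep fall may be called "up". That is when you want comparisons among sweeps sharing one range. Our labels come from arithmetic, which has no such inclination. So go ahead and count the matches to the arrow, and report each child's proportion correct for each direction with a binomial confidence interval.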